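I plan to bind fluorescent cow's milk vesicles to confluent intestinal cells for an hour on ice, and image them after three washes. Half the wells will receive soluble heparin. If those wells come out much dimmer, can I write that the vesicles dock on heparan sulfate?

Your claim would rest on one inhibitor, and an inhibitor's side activities get credited to its nominal target. Yeast researchers meet this with guanidine: it inhibits the chaperone Hsp104, but also stunts growth in the cool, making a dispensable protein look necessary.

Heparin binds more partners than heparan sulfate does, so dim wells could suggest a docking site that isn't one. Heparan sulfate can even hinder attachment. Fibroblast vesicles blocked by heparin can bind fibroblasts at least twice as well once it is digested from either surface.

Findings differ between labs, so for milk this is only a suspicion. Compare mock-treated cells with cells given heparinases I and III, verify removal, and keep detection linear up to five times control. A fall would support docking, and a rise would support a barrier.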